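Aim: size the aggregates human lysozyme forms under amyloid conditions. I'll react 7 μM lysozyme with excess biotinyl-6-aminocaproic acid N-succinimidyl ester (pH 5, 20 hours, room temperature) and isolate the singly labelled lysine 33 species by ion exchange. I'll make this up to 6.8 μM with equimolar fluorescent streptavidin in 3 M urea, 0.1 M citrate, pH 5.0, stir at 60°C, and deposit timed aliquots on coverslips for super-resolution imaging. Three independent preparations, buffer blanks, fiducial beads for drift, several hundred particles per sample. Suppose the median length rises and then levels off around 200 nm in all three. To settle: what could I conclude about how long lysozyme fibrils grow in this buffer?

Let's start with what is in the tube. At 6.8 μM we have about 0.1 mg/mL lysozyme and, counting tetramers, 0.36 mg/mL streptavidin. Biotin binding takes seconds to minutes, whereas aggregation probably takes hours, and biotin-bound streptavidin is stable enough that it should largely survive these conditions. So we are aggregating complexes, some with several lysozymes on one tetramer.

We might worry about the tag itself, but it costs one charge out of roughly ten and adds 0.34 kDa to 14.7 kDa. That could shift rates modestly. Streptavidin adds about 53 kDa.

Now we compare spaces. Amyloid strands stack 0.47 nm apart, so a 200 nm fibril with two or three protofilaments holds roughly 1,000 lysozymes. Streptavidin is about 5 nm across, and even a tightly packed coat fits only a few hundred. Crowding should therefore obstruct growth, favouring stunted or crosslinked assemblies that fluoresce just as fibrils would.

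We also have a finite supply. Roughly 7 nM of such fibrils would consume all the lysozyme, while stirring breaks fibrils and creates more ends to share it. Length can level off through depletion and breakage without any intrinsic limit.

We could conclude only that streptavidin-containing aggregates reach about 200 nm under this stirring and concentration. That does not tell us how long lysozyme fibrils grow, and unencumbered ones would probably be longer. We should grow them without streptavidin, label afterwards, and compare with untagged fibrils by electron microscopy. Measuring soluble protein and adding fresh monomer at the plateau would test depletion.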